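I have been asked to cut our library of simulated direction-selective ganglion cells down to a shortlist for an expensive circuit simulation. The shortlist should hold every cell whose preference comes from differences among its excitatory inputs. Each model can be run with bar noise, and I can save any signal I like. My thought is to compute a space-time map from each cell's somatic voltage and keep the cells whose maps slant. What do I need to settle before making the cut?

I should build the shortlist from maps of the individual inputs. In these models, differences in input size or surround create direction selectivity without any distinctive feature in the somatic map, and center size can work nearly as well as kinetics. Screening for slant would discard cells I want, and wouldn't exclude inhibitory mechanisms either. I'll save each input's bar-noise response, measure its width, surround and time course, and regress those on position along the preferred axis. Cells make the list when equalizing a graded property reduces their selectivity.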